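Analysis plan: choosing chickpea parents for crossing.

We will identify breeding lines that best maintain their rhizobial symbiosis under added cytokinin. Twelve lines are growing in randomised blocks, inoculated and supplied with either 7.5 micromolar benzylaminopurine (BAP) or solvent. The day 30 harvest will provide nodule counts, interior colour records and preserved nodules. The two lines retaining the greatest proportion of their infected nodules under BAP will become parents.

Rankings will rest on infected cells seen in sections. Mature BAP-induced chickpea pseudonodules can be pink and have peripheral vascular bundles while lacking rhizobia, so ranking by colour could select the lines that make the most pseudonodules.

Because evidence for this is limited and cultivars may differ, each line will have uninoculated BAP references, inoculated solvent references and uninoculated solvent contamination controls.

We will count all structures and sample randomly within each plant, without exempting pink ones. Central 100 micrometre sections will be stained with 0.05% toluidine blue at pH 4.4, timed on the references. A positive call requires large central cells with dark purple contents. A negative call requires several sections showing only smaller cells with unstained interiors. Wall staining will be ignored, and decayed structures will be reported as unscorable.

Each plant's total will be multiplied by its own infected fraction. Lines will then be ranked by mean estimated infected nodules under BAP divided by the corresponding solvent mean, with confidence intervals. Nitrogen fixation will require a separate assay.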